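A measure that responds to an incidental trait will flatter whatever has that trait. Among Arabidopsis families infected with Verticillium, retained height looks like a measure of resistance. Yet it can pick out heavily colonised families, probably because quick developers tend to be both less stunted and more invaded.

In the fly intestine, a convoluted stem cell outline is read as a shape defect. But convolution increases with area, so a cell-death blocker that enlarges cells, for reasons still unknown, can make them look defective.

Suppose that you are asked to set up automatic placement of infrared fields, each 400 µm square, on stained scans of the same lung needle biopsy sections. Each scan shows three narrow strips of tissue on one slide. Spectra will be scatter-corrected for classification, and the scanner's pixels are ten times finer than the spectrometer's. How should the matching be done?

Along narrow strips, many candidate windows are part tissue and part glass. That mixture flatters them under the customary score, mutual information (MI), as quick development flatters a plant or area inflates convolution. MI credits tissue that coincides with glass, even when glass is separately labelled, so fields can slip off the strips and acquire false annotations. Comparing like with like, as one would with cells, won't select a single location. Use restricted mutual information, which mildly penalizes those pairings and leaves tissue matches unconstrained.

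1. Define background by low integrated absorbance in uncorrected spectra, and by near-white scan pixels after subtracting the glass colour.
2. Equalize pixel sizes, then cluster the tissue into eight spectral and ten stain classes.
3. For each placement, calculate MI, the shared background fraction b, and the fraction m where background meets tissue.
4. Maximize MI + m·log(1−α) + b·log(1 + αm/b), starting at α = 0.25. Omit the last term if b = 0.
5. Accept placements with small m, matching internal structures and stability across settings.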